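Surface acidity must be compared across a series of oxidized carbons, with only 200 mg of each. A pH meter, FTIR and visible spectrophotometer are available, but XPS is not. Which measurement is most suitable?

I would use a scaled-down Boehm titration, following the endpoint with the pH meter. It gives acidity directly in mmol/g, and with so little material, replicated NaOH uptake for total acidity is more useful than single measurements with all three bases.

First wash the carbons to steady pH and dry them identically at about 60 °C, since residual acid counts as surface acidity. Shake triplicate 30 mg portions with 10 mL of 0.02 M NaOH for 24 hours in tightly capped polypropylene tubes, alongside three carbon-free blanks. Centrifuge, take 4.00 mL and add 8.00 mL of 0.02 M HCl. Purge thoroughly with nitrogen to remove carbon dioxide, then titrate to pH 7 with standardized 0.01 M NaOH. Total acidity is the sample titre minus the blank titre in mL, multiplied by the titrant molarity and by 2.5, divided by the mass in grams. At 1 mmol/g, the difference is 1.2 mL, so use a finely graduated 10 mL burette. Halve all concentrations for lightly oxidized samples, and practice on a plentiful carbon first.

Two more portions run with sodium bicarbonate estimate the stronger, mainly carboxylic acids, leaving about 50 mg. Watch for brown extracts, which mean that oxidation debris is dissolving and biasing the result. If a trial portion does this, prewash the whole series with dilute base, dilute HCl and water, and report the values as those of washed carbon.

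FTIR is a useful supporting measurement, needing under 1 mg in KBr to follow the band near 1710 cm⁻¹, but it is only semiquantitative. If acidity is too low to titrate, toluidine blue or methylene blue uptake on 5 mg portions in buffer is more sensitive. Treat that only as a ranking, because pore access and aromatic adsorption also contribute, and check that dye added to a carbon-only extract keeps its normal spectrum.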